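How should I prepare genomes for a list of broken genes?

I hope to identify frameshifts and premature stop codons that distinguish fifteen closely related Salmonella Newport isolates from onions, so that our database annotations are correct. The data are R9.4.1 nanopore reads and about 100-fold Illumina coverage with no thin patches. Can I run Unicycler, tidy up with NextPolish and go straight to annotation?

Best answer: Run medaka once before NextPolish, and annotate only when both have finished. Medaka revises the assembly from the nanopore reads, so give it the model matching your basecaller. Follow it with four NextPolish rounds using the Illumina reads. Four POLCA rounds are a comparable substitute.

This matters because one missing or extra base can make an intact gene appear broken. With related Newport isolates and data like yours, Unicycler plus NextPolish retains a few dozen errors, and any that fall in genes could contaminate your list. Adding medaka beforehand brings the total down to a handful, leaving aside hard-to-score regions such as repeats.

Do not judge progress by annotating medaka's own output. It contains a couple of thousand errors, far more than Unicycler's tens, and would persuade you to discard the step. NextPolish clears that damage, whereas Pilon and ntEdit leave you worse off than if you had skipped medaka.

Process all fifteen identically, flag calls within repeats as uncertain, and build your list from the final NextPolish assemblies.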